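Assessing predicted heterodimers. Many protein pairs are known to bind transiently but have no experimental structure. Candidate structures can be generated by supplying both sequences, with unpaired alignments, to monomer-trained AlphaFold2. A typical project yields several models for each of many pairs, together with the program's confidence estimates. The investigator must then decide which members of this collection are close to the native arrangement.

Classify the models by interface energy. First remove clashes using Rosetta FastRelax, with backbone and side-chain coordinate constraints held constant. Then obtain the REF15 cross-interface energy from InterfaceAnalyzer, treating approximately −16 units or below as probably correct.

Confidence discriminates less well. Misdocked chains usually remain well folded, leaving overall pLDDT nearly uninformative. Interface pLDDT performs much like pTM and approaches energy only for highly accurate poses. Energy probably succeeds because false interfaces are often sparse. Since results differ among laboratories, verify the advantage and threshold on comparable solved complexes.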